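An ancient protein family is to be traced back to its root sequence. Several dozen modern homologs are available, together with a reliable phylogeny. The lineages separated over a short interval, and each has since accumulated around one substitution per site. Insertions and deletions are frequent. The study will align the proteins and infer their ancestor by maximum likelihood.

Long branches radiating from nearly one point, combined with frequent indels, make this root sensitive to alignment. Even the true guide tree can worsen it under PAGAN or Clustal Omega, although shallower nodes improve. We will instead use MAFFT L-INS-i, or E-INS-i for several domains, as these typically recover roots best. Tree-guided PRANK, which benefits throughout, will supply a second opinion. After reconstructing both on the reliable phylogeny, we will question disagreements and inflated lengths, because wrongly split columns seem more damaging than wrongly merged ones. This guidance derives from simulations, so we will check it by simulating on our phylogeny.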